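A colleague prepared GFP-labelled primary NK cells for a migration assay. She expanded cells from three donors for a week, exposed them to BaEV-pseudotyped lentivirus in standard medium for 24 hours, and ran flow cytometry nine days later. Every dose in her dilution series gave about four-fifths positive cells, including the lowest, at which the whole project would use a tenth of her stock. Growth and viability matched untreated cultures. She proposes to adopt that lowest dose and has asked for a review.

Her proposal is sound. Standard medium becomes an obstacle when scarce BaEV vector reaches too few NK cells. In that situation, raising viscosity to about 3 cP with methylcellulose achieves more than adding vector or a commercial enhancer. Here, even the lowest dose sits on a high plateau and is easily affordable. Delivery is not limiting her work, and thickening would add calibration with little prospect of more labelled cells. She should continue in standard medium as follows.

First, she should record the vector lot, vector volume per cell, cell density, culture volume and vessel. Holding these constant keeps her titration applicable. The vector needed for each preparation equals the pilot vector volume multiplied by the new cell number and divided by the pilot cell number.

Second, she should keep single-use aliquots at −80°C, because repeated thawing reduces activity.

Third, she should transduce week-old cultures at the chosen dose with her usual IL-2 supplement, keeping an untransduced sample from each donor. After 24 hours, she should wash the cells in warm medium and resume expansion.

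Fourth, she should retain the day-nine measurement. GFP carried in with particles can inflate early readings, but her timing already allows it to fade. She should gate on live single NK cells, set the positive boundary with the untransduced sample, and multiply the positive fraction by the live count to confirm that she has enough material.

Fifth, she should compare migration in labelled and unlabelled cells from the same donor. Normal growth alone does not show that the behaviour she intends to measure is unchanged.

Finally, she should repeat a short titration whenever the vector lot or vessel changes, and check the labelled fraction for each new donor. Higher doses would currently consume stock and could add integrations without labelling more cells. The protocol is approved at the dose she selected.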